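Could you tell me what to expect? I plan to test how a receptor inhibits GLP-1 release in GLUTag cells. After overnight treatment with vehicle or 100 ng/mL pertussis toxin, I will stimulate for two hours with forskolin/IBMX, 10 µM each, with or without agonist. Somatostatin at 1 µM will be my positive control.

You are inferring a pathway from rescue by one blocker, which misleads if the blocker also moves the readout by another route. Mirin, for example, protects reversed DNA replication forks from digestion but may also promote their formation. In your assay, the equivalent would be a drug that alters the stimulus response, as the Gq inhibitor YM-254890 does, hiding rescue by lowering forskolin/IBMX-evoked secretion.

Your blocker, however, is pertussis toxin, which spares that response in control GLUTag cells. Go ahead with forskolin/IBMX as planned. Somatostatin's inhibition should be relieved by the toxin. If your receptor works through Gi/o, its percentage inhibition should shrink too, whereas unchanged inhibition would argue against that route.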